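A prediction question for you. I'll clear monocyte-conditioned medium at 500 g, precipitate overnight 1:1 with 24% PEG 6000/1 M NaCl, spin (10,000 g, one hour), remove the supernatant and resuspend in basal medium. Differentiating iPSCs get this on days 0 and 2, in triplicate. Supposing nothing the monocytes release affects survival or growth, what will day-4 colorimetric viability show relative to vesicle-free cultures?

Let's follow what reaches the cells apart from vesicles. The mixture contains 12% PEG and about 0.5 M added NaCl, which would be harmful undiluted, but nearly all of it leaves with the supernatant. As a rough estimate, if 20 µl remains, we resuspend in 1 ml and then dilute tenfold into culture, we get 0.024% PEG and 1 mM extra salt. That adds only about 2 mOsm to a medium near 300. PEG 6000 is generally tolerated at such levels, and two doses leave plenty of margin. We would need tens of times more carryover to expect trouble, which would take a poorly drained pellet and very little dilution.

We also have a crude pellet, since a 500 g spin leaves small debris and PEG brings down some protein. Anything released by the monocytes is inert by assumption. Proteins from their medium could matter if it is serum-rich and the pellet is heavily concentrated, but nothing given suggests a dose large enough to shift growth. Nor should this material generate much colour compared with a well of living cells.

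So we expect day-4 viability to be about the same as in vesicle-free cultures, near 100% of control within ordinary well-to-well scatter. Drain the pellet well and give controls the same volume of basal medium. Unconditioned medium taken through the same precipitation would be a useful way to confirm that the preparation contributes nothing.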